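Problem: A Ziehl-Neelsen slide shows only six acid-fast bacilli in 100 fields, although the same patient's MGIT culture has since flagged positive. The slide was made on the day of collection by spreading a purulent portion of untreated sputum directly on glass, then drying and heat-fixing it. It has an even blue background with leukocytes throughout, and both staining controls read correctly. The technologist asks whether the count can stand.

Assessment: A low count deserves suspicion when the smear was prepared from liquid culture. Heat and the albumin in broth hold mycobacteria poorly, so many rinse away. Those preparations benefit from UV-C after heating, which makes the albumin adhesive.

This slide, however, was made directly from sputum. Its mucus and cells form their own film, and the continuous blue background shows that the film stayed in place. A scanty smear is also entirely compatible with a positive culture, since culture detects far fewer organisms than microscopy requires.

Action: Follow the routine procedure.

1. Confirm that the red objects have the shape of bacilli and are not stain deposits or scratches.
2. Obtain a second reading if local policy requires one for low counts.
3. Report the result as scanty, giving the exact count of six acid-fast bacilli per 100 fields.
4. Identify the cultured organism separately, because a smear cannot establish the species.

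The original reading can stand, and there is no reason here to change how sputum slides are fixed.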